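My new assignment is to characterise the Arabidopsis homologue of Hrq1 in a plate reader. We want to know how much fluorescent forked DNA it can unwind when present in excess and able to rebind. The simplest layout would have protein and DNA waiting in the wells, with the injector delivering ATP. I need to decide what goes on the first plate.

That layout alone could undersell the protein. Yeast Hrq1 unwinds around twofold more short fork when it waits with ATP and DNA arrives last. Whether the plant enzyme does is something I'll have to measure.

Half my wells will hold protein, magnesium and ATP, and receive fork. The rest will hold protein, magnesium and fork, and receive ATP. Batch, final concentrations, waiting time and temperature will match. Without a gain, I'll keep injecting ATP and check reannealing, enzyme activity and ATP depletion. With one, I'll inject DNA for all yield measurements and say so.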